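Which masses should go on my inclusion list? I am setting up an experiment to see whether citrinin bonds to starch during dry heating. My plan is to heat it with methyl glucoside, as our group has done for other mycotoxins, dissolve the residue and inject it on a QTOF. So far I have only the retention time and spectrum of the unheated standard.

List m/z 369.1544, 531.2072 and the less certain 693.2600 in positive mode. These correspond to citrinin joined to one, two or three glucose units with loss of water and CO₂. Add 351.1438 for further dehydration of the first. Searching only for the intact ester would miss nearly all the signal.

Change your substrate too, or even that list may find nothing. Although methyl glucoside works for some toxins, it degrades citrinin while yielding traces of conjugates at best. The reason is unknown.

Instead, let 100 mg soluble starch, 100 µL water and 200 µL of 1 mg/mL citrinin dry overnight. Heat open for an hour at 140 °C, then shorten the chains with 100 µL heat-stable α-amylase in 2 mL water (95 °C, 30 minutes). Precipitate an aliquot with four volumes of acetonitrile, centrifuge, and dilute to 40% acetonitrile.

Process each ingredient alone as a control, and look for fragment 207.102. These assignments have limited support, so check that citrinin heated dry with glucose gives matching 369 peaks.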